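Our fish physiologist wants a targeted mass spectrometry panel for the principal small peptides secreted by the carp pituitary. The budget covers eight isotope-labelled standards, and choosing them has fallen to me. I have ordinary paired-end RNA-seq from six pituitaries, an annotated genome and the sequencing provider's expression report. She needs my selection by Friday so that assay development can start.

A peptide gene can have abundant reads across a long 3′ untranslated region and very few over the sequence that is translated. The provider's whole-transcript figures would count both. If I copy their top eight, I might buy a standard for something barely present and leave a major product off the panel.

My selection therefore needs a coding-only ranking first. After checking the gene models against spliced alignments, I will compute d = aligned coding bases / coding length, without counting overlapping mates twice. Carp have many duplicated genes, so I will split ambiguous reads fractionally and merge copies I cannot distinguish. Each fish gives a score of 1,000,000 × d / Σd, summing over all coding genes, and I will average the six.

No standard gets ordered until I have seen reads over its mature peptide region. I will also examine genes that fell sharply, to learn whether untranslated reads were responsible.

This ranking is not a validated predictor of peptide amounts, and it ignores processing and stability. I will ask for an untargeted run on secreted material before we commit the budget.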